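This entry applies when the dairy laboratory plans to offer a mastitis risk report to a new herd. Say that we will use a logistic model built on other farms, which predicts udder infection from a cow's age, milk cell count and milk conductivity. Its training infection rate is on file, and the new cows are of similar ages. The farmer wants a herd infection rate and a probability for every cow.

These records come from routine milk testing, which covers many more cows than culture does. Estimating prevalence from a transferred model's scores, by expectation-maximisation or averaging, can go badly wrong in clinical screening, which is reason to measure it here.

1. Culture milk from the whole herd, or at least 100 consecutive eligible cows. Ignore their scores, because choosing suspicious cows distorts the rate.
2. Calculate the infected fraction π. For a sample of n cows, its 95% margin is about 1.96√[π(1 − π)/n].
3. Set up a local comparison, since the benefit of prevalence adjustment is unproven for mastitis. Divide the cultured cows into five folds.
4. In each fold, first try logit(q) = logit(p) + logit(π) − logit(t). Here p is the original prediction, t is the training rate and logit(x) = ln[x/(1 − x)]. Take π from the other folds so that no cow informs her own prediction.
5. Compare calibration plots and total deviance (−2 × log-likelihood), because the right herd rate does not guarantee good individual probabilities.
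6. Report the cultured rate, and issue q only if it lowers deviance.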